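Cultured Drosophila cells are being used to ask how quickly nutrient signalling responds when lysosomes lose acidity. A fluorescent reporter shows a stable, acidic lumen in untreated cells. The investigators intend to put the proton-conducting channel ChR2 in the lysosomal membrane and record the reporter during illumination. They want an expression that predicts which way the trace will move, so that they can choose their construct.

Let P be inward proton pumping, L outward leakage and β the buffering capacity. Then β × dpH/dt = L − P, which is zero at rest. Illumination gives β × dpH/dt = ΔL − ΔP.

Permeability predicts only ΔL. If cation efflux eases V-ATPase pumping, a plausible but unproven mechanism, ΔP can dominate. ChR2 does acidify in HEK293T cells, alkalinising only when pump blockade removes P.

For drug-free alkalinisation, choose the lysosome-targeted chloride pump NpHR3.0 and 594 nm light. Fly cells may differ, so first confirm that lysosomal pHluorin brightens.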